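A hasty reader, seeing a shortened protein bind DNA poorly, concludes that the deleted domain is essential. Yet the fault may lie with a purification tag, even one that the intact protein tolerates. It probably masks a second contact surface that matters only once the domain is gone.

Careful placement is no guarantee either. When two peptides form fibres together, their apparent mixing can depend on which carries which dye, even with sparse labels far from the segment that drives assembly. Both cases involve a supposedly neutral label affecting the interaction being measured.

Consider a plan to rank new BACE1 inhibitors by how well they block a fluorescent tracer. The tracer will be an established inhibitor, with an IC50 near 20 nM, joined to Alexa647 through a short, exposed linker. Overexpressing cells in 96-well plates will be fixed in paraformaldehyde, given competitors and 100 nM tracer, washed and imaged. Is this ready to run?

The plan credits a labelled molecule with its parent's affinity, although a sizeable attachment can add or remove contacts. The exposed linker offers the same uncertain comfort as the peptides' distant labelling site. If the tracer binds poorly, there will be little signal to displace, and strong competitors will be indistinguishable from weak ones.

The dye must be selected as part of the ligand, before autofluorescence is considered. On one BACE1 inhibitor, Alexa488 and Alexa568 give over 100 times the potency of Alexa647, whose conjugate works on live overexpressing cells but fails after fixation. Prepare an Alexa488 tracer and measure its potency alongside the parent, with probe-only wells to reveal optical interference. Before screening, stain fixed cells with 100 to 300 nM for 15 minutes, and verify that 2 µM unlabelled inhibitor, added first, eliminates the signal.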